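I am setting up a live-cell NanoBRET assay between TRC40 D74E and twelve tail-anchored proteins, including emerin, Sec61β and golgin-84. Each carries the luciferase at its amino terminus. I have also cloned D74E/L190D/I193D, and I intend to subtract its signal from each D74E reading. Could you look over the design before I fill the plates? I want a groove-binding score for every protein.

Skip that subtraction, because it could erase real clients. The aspartates change the groove's selectivity. Emerin and Sec61β should lose binding, despite Sec61β's backup pathways, while golgin-84 should persist or gain. Flag every protein with a central transmembrane histidine as likely to behave similarly. Add the opposite-charge mutant D74E/L190K/I193K, match expression, and compare both mutants with D74E. Loss with aspartates supports ordinary groove binding, loss only with lysines suggests charge-sensitive groove binding, and retention with both suggests another mode. The histidine clue rests on a few related golgins, so test it by mutating that residue.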